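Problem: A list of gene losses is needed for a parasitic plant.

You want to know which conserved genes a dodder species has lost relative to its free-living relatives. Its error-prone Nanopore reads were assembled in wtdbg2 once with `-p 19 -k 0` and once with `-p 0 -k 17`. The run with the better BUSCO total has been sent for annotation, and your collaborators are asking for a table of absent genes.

A table made now could report assembly gaps as evolutionary losses. Compressing homopolymers in the seeds can change which genes assemble, so the rejected run may contain some of your absentees. Cross-check the two full BUSCO tables gene by gene. Where each run supplies genes the other lacks, use quickmerge, taking the fuller assembly as query. Confirm that the product is more complete and contiguous than both equally polished inputs, with reasonable length and little added duplication. Then polish and reannotate. Some genes may not transfer, so search both original drafts and the reads before declaring any loss.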